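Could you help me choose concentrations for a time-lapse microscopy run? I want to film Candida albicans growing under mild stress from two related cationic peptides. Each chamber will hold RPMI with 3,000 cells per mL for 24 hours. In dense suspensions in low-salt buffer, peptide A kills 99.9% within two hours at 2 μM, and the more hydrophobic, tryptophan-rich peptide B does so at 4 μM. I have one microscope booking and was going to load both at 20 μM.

At 20 μM, B may give you nothing growing to film. Salt probably weakens it only modestly, and sparse cells with long exposure can cancel that loss, so it could stop growth near 4 μM. A may need around thirty times its buffer value.

1. Check killing in phosphate-buffered saline. Retained activity is better evidence of salt tolerance than composition.
2. Before your booking, test each peptide in twofold dilutions from 0.4 to 100 μM, matching the chambers' medium, density and duration. Use XTT reduction to find the IC90, the concentration that lowers metabolic activity by 90%.
3. Load each at a quarter to a half of its own IC90.
4. If you cannot pilot, try B at 1 to 2 μM, below its buffer killing concentration, and A at 16 to 30 μM, or 8 to 15 times its own.

Those fallback doses are guesses from thin evidence. Run a dilution plate alongside, and analyse only doses at which cells grow substantially, lag behind controls and mostly keep intact membranes.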